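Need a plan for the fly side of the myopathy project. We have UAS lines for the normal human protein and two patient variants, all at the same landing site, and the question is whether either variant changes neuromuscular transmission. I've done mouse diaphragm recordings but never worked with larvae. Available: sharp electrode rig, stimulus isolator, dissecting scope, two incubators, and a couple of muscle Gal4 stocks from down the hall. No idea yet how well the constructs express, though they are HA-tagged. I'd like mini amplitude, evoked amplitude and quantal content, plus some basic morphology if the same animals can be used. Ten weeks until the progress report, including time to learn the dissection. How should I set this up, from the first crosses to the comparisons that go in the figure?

Cross one muscle driver to all three UAS lines and to the empty landing site stock (or w1118), and compare each variant with the normal protein. Rear driverless larvae of the same background alongside. A muscle driver alone can shrink minis and raise quantal content, so judge each construct's effect against the driver control, without also requiring a difference from driverless larvae.

In weeks 1 to 3, cross both drivers at 25°C, using about eight virgins and four males per vial. Wandering larvae appear in five to six days. Choose the driver by anti-HA staining and a body wall western, since a shared landing site doesn't guarantee equal protein. Meanwhile, practise dissecting daily, ideally with your fly neighbours, and fire-polish suction electrodes to about 10 µm.

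In weeks 4 to 8, set weekly crosses and record blind, interleaving genotypes. Use muscle 6 in A3, HL3 with 0.5 mM calcium, and 15 to 25 MΩ electrodes containing 3 M KCl. Accept cells more negative than -60 mV and above 5 MΩ. Collect 100 minis and 30 EPSPs at 0.2 Hz, recruiting both axons. Aim for 12 to 15 junctions from at least eight larvae per genotype.

Fix those fillets in 4% formaldehyde for 20 minutes and stain for HRP and Dlg, counting boutons on unimpaled muscles.

Leave two weeks for analysis. Show traces, minis, EPSPs, quantal content (EPSP/mini, corrected for nonlinear summation) and bouton counts, using ANOVA on larval means. If nothing differs, try 29°C for stronger expression, remembering that any fly orthologue could mask loss of function. Move the controls too, since heat can enlarge the driver's effect and weaken the rise in release that normally offsets small minis.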